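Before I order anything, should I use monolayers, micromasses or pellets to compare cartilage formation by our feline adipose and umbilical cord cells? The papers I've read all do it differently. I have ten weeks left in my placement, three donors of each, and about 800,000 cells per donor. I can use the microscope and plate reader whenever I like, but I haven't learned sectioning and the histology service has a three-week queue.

Use micromasses. They support chondrogenesis better than monolayers and, unlike pellets, are easy to assess without sectioning.

Spot 100,000 cells in 10 µL per well of a 24-well plate. Three induced and three uninduced spots per donor leave 200,000 cells spare. Allow two hours for attachment, with PBS between wells against drying, then add medium gently.

Order high-glucose DMEM, ITS+, pyruvate, proline (40 µg/mL), dexamethasone (100 nM), ascorbate-2-phosphate (50 µg/mL) and TGF-β3 (10 ng/mL, omitted from controls). Feed three times weekly for 14 days.

Fix, stain overnight with 1% Alcian blue at pH 1, rinse and photograph. Poor cartilage formers can stain internally in monolayers, and possibly in micromasses, so check at 20× that blue extends between cells at each spot's edge. Then extract in 6 M guanidine hydrochloride and read near 620 nm, treating each donor as one replicate.

Practise spotting first. If spots keep detaching or the blue is mainly inside cells, switch to pellets with a DMMB glycosaminoglycan assay.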